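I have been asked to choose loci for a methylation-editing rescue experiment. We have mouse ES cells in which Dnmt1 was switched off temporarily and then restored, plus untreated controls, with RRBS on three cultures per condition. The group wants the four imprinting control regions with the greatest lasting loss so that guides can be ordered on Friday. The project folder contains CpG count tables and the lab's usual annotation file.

My shortlist will depend on which CpGs go into each score. If I simply intersect with the annotation, I am trusting approximate edges against patchy coverage. A locus entered as two intervals could have nearly all its sequenced sites in between, and I would drop an excellent target for apparent lack of data. So I need to settle the boundaries before ranking anything.

I will run the differential test genome-wide, with a minimum of 20 reads in all six samples, a shift of 25 percentage points or more, and q ≤ 0.01. For each locus I will then plot all covered sites, including those that fail the significance test, across the intervals, their gaps and 1–2 kb each way. I want separate tallies of tested and hypomethylated CpGs for those three zones.

What would persuade me that an outside site belongs? It should sit around 50% in untreated cells and stay severely depleted after recovery. Incomplete remethylation could leave plenty of ordinary DNA somewhat low, so a decrease alone will not do.

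Where that signature fills a gap, I will merge. Where it runs on from an edge across replicates, I will extend to its last covered CpG. I expect to leave most intervals alone, and I will not pad them all, since nonimprinted neighbours could scramble the ranking.

Then I will freeze the coordinates, compute 100 × methylated/total reads per site, and average every site adequately covered in all samples, whatever its q-value. I will rank by control mean minus treated mean. Controls should still be near half, and new sites should match those at well-annotated loci.

The group will get each revision, with scores and counts both ways. I will mark loci unassessable only after looking around them, and I will not equate few hits with an intact imprint. Unsequenced regions and imprints already missing from controls remain beyond reach.

This approach rests on few loci, and choosing edges from these cultures may flatter the losses. If a revision changes the top four, I will ask for confirmation in an independent line. Whoever designs the guides also needs to know that my intervals do not define the functional element.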